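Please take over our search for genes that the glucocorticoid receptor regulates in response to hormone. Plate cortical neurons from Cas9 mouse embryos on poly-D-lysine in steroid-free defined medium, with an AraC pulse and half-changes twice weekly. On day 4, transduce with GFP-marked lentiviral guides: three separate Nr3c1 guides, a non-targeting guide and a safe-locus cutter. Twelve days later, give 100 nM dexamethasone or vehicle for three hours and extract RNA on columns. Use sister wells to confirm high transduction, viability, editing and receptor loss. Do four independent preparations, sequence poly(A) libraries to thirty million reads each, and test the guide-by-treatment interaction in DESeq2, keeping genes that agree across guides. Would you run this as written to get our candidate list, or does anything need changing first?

Sequencing will tell us how much of each transcript is present, whatever caused it to change, so we should trace what could mimic a receptor-dependent response. Dexamethasone at 100 nM might act partly through the mineralocorticoid receptor. However, a response that does not need the glucocorticoid receptor should persist after Nr3c1 editing and drop out of the interaction. Infection and DNA cutting also alter expression, but the non-targeting guide and safe-locus cutter cover these, and agreement across three guides makes off-target effects unlikely.

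What could hide a real response? Common neuronal supplements contain corticosterone, which could activate the receptor in vehicle wells, but this medium is steroid-free. Leftover receptor or untransduced cells would shrink the difference between guides. Twelve days should allow editing and protein turnover, and the sister wells check this. Some Cas9 mouse lines already express GFP, which could flatter the transduction estimate, but that could not fake the editing and receptor loss on which our interpretation rests.

We should also consider where the RNA comes from. Astrocytes respond strongly to glucocorticoids, but embryonic tissue, defined medium and AraC should keep their numbers low, and any contribution would still reflect regulation by this receptor. Stress from AraC is shared across the groups, and viability is checked. Three hours allows some secondary responses, so we will not know that every gene is bound directly, but a candidate list does not require that.

Finally, if the receptor played no part in a gene's response, we would expect the same dexamethasone effect under every guide, even if editing shifted its baseline. The interaction would then be near zero, so the analysis separates the cases we care about.

I would run this as written. I am fairly confident that the risk of a misleading list is low, because the plausible sources of false or hidden responses are already either controlled or measured directly.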